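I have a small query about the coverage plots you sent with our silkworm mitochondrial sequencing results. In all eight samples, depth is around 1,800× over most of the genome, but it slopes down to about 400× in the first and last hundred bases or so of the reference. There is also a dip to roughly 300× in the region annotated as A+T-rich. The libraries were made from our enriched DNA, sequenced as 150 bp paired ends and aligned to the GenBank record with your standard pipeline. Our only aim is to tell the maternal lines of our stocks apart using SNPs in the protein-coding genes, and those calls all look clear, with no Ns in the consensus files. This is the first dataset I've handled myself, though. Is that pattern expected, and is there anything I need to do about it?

Yes, both patterns are expected, and you don't need to resequence or reanalyse anything to tell your maternal lines apart.

The slopes at the ends appear because the mitochondrial genome is circular, while the aligner treats the GenBank record as a straight line. Reads spanning the point where the circle was opened get clipped or fail to align, so the plotted depth falls even though that DNA is just as abundant.

The A+T-rich region is the control region, which is about 95% A and T in silkworms. Such DNA amplifies less efficiently during library preparation, and its repeats make reads harder to place. Seeing the same dip in all eight samples fits that explanation. Even 300× is far above the 30× or so that is ample for a consensus SNP call.

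You can go straight on to comparing the stocks. I'd extract the 13 protein-coding genes from each consensus, align them in MEGA or with MAFFT, and list the positions that vary among your samples. Differences from the reference that all eight share won't help separate them. Take a quick look at the distinguishing SNPs in IGV, where a sound call will have nearly all reads agreeing, on both strands.

Domesticated silkworms have little mitochondrial diversity, so some stocks may differ by only a few SNPs or be identical. If two match, compare their rRNA and tRNA genes too, but don't rely on length differences in the A+T-rich region, which short reads measure poorly. A complete match means they share a haplotype, though they could still have been bred separately for many generations.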